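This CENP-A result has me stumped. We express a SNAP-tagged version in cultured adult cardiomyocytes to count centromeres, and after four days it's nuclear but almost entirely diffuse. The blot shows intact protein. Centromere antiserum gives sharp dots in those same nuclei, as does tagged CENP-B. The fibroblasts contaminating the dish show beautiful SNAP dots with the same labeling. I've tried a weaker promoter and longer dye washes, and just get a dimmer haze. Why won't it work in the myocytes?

Most likely the myocytes aren't loading it because they aren't dividing. New CENP-A is normally deposited in early G1, just after mitosis, by HJURP and the Mis18 complex. Adult cardiomyocytes have left the cell cycle and retain their old, very stable CENP-A, so your tagged protein enters the nucleus with little opportunity to reach centromeres. Some nondividing cells do exchange it slowly, but four days would give very little signal.

Your controls fit this well. The fibroblasts divide and load it, showing that the construct and labeling work. The antiserum sees proteins already in place, and CENP-B binds centromeric DNA directly without needing a division. A weaker promoter or longer washes can't increase loading, so I'd stop adjusting those.

For counting, use the antiserum in fixed cells or tagged CENP-B in live ones. CENP-B misses the Y chromosome and can be faint at centromeres with few binding sites, so check it against anti-CENP-A staining. Collect z-stacks through whole nuclei at 0.2 to 0.3 µm steps, and identify myocytes with troponin T or alpha-actinin.

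Treat the dot count as a minimum, because centromeres cluster. Adult myocytes are also often binucleate or polyploid, so score each nucleus separately. If ploidy is the real question, integrated DAPI intensity against G1 fibroblasts, or FISH for one or two specific chromosomes, is more reliable.

To test the explanation, add EdU for the whole expression period. I'd expect SNAP dots mainly in EdU-positive fibroblasts, with haze in EdU-negative myocytes. You can also extract with 0.1 to 0.5% Triton for a minute or two before fixing, which removes soluble protein and may reveal faint loading, although CENP-A misincorporated along chromosome arms will remain.

If you need tagged CENP-A itself, express it while the cells still divide, for example in stem cell-derived cardiac progenitors, and let them mature afterward.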